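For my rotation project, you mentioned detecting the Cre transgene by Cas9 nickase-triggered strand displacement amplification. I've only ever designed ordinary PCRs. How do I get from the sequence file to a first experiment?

Start by choosing two guides, because they dictate your primers. Cas9 H840A nicking frees a short flap at each site for a tailed primer to bind, then a nicking enzyme and polymerase take the place of thermal cycling. The primers must reach well past the flaps, because each first copy appears to stop at the opposite Cas9 and can pair only with the other primer's 3′ overhang.

- Confirm that your file matches your line, since iCre and ordinary Cre differ in sequence.
- Use CRISPOR or Benchling to pick two or three guide pairs, each 100 to 200 bp apart on opposite strands, with PAMs facing outwards.
- Give each primer a 5′ spacer of about 15 bases, an Nb.BbvCI site and about 16 bases complementary to the flap. Continue inwards past the protospacer until that overhang alone has a Tm above 50 °C, usually another 15 to 25 bases. Orient the site so the primer strand gets cut, checking against the published CRISDA method.
- Load each guide onto Cas9 for 10 minutes, then incubate about 50 nM of each complex with the DNA for 20 minutes at 37 °C.
- For 20 µL, start around 100 nM each primer, 250 µM dNTPs, 2 µM gp32 and a few units each of Nb.BbvCI and Klenow exo−. Incubate for 90 minutes at 37 °C and run a polyacrylamide gel.

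Begin with Cre plasmid, including no-template and no-Cas9 controls, then try purified, unboiled Cre-positive and wild-type DNA. Open finished tubes away from your setup bench, and keep ordinary Cre PCR as your reference and fallback.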